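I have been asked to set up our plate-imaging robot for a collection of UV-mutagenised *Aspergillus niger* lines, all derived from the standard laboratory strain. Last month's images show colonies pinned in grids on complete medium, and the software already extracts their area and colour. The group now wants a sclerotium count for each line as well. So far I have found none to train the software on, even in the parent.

Better software won't help, because this parent makes essentially no sclerotia on ordinary agar. I need a dedicated plate set of malt extract agar with 1% (v/v) Triton X-100. Adding detergent to our existing recipe would fail, since induction doesn't work on complete or minimal medium. I'll spread 25–100 conidia per 9 cm plate, grow them at 30°C and image on day 6, checking colony margins under a stereomicroscope. Every batch gets the parent, and I'll believe a line's zero only if that line grew adequately and the parent formed sclerotia.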